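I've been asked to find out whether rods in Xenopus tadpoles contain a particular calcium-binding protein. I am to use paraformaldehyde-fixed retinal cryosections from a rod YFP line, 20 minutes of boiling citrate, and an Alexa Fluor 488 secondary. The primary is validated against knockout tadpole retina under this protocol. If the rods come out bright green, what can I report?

Most people would first question antibody specificity, but the knockout validation covers that. What bothers me is that the plan needs an existing label to disappear along the way. A plentiful or well-anchored label can ride out conditions that ruin much else. Labelled DNA stays with mildly fixed p53 protein even in a detergent gel that should part them, though whether it is bonded or trapped is unknown.

If fixed YFP likewise rides out my boil, I will collect its light as though it came from the antibody, and perhaps announce a protein that isn't there.

In larval zebrafish sections, rod YFP and DsRed can survive boiling and lithium borohydride, although the boil quenches GFP. That is unexplained and inconsistent between labs, so for tadpoles it is only a suspicion. Still, my green could be all reporter, and I could report nothing from it alone. I'll compare unstained sections before and after boiling with a boiled non-transgenic sibling, all at the staining exposure. Short of complete quenching, I'll switch to far-red and accept only rod signal that disappears without the primary in this line.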